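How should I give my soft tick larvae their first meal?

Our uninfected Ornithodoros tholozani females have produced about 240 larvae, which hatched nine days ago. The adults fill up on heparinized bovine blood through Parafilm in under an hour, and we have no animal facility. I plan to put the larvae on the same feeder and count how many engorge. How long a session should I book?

Best answer: Book a night, and put the larvae in the blood itself. They seem too small to attach to Parafilm, but they survive immersion and engorge that way.

Wait until yours are 14–32 days past hatching. Drop five into each microcentrifuge tube containing 100 µL of heparinized bovine blood, and leave the tubes overnight at 35°C. Next morning, remove the blood, wash the larvae three times in phosphate-buffered saline, dry them on tissue and house the engorged ones singly. The ideal duration is unknown, so try a few tubes first and note the hours.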